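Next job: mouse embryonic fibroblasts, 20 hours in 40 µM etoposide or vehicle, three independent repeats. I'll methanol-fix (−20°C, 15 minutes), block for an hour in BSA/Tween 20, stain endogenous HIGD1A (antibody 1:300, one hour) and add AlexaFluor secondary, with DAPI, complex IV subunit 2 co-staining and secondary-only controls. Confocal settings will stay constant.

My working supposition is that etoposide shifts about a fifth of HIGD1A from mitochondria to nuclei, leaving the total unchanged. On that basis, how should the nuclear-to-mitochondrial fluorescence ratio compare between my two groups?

Cold methanol works well on flat, adherent cells whose proteins precipitate where they sit, and fibroblasts largely fit that description. HIGD1A is a small membrane protein, so some could be lost as the lipids are extracted. However, a similar loss in both groups would only rescale the ratio. Hiding the shift would require nearly all the newly nuclear protein to wash out, which is unlikely for a hydrophobic protein precipitated among chromatin.

The measurement also relies on cells staying flat enough to separate the compartments. After 20 hours of etoposide, some will round up or detach, and survivors may have enlarged nuclei. Rounding can put mitochondria over the nucleus, but confocal sectioning and your complex IV stain let you recognise that. Enlargement dilutes mean intensity, which integrating the signal over each compartment avoids.

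Could stressed nuclei simply bind the antibody non-specifically? Your secondary-only control would not reveal that, since it omits the primary. But nothing here points to a damage-induced cross-reaction approaching a fifth of the cell's specific signal, and general stickiness is mostly a feature of dead cells, recognisable by their condensed or fragmented nuclei. Under your supposition, it would also add to a real increase without changing its direction.

You should therefore see a clearly higher nuclear-to-mitochondrial ratio with etoposide. If almost none starts in the nucleus, the background-subtracted, integrated ratio should go from near zero to roughly 0.25, or 20 parts to 80. If 5% starts there, it should go from about 0.05 to roughly 0.3. Mean-intensity ratios will give different numbers but should move the same way. Measure intact cells through z-stacks, using DAPI and complex IV to define the compartments, and expect mitochondria to remain the brightest structures, with complex IV staying outside the nuclei.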